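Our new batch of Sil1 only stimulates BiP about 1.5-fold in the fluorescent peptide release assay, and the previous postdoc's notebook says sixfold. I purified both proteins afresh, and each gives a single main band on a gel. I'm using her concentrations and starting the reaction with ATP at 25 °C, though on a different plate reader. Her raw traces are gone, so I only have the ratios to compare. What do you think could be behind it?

I'd first suspect fast basal release, which shrinks the ratio. Compare your absolute rates with and without Sil1.

1. If basal release is fast, your BiP may be short of ADP, letting ATP bind without needing Sil1. Preincubate BiP and peptide with about 50 µM ADP and magnesium, and check her buffer for phosphate, which slows ADP release.
2. If the Sil1 trace starts partly decayed, the reader is missing the fast phase. Inject and read single wells, or use stopped-flow.
3. If both rates are slow, Sil1 may be partly inactive despite a clean gel. Titrate it up tenfold, and check for aggregation by gel filtration if more helps.

Include excess unlabelled peptide to prevent rebinding. If the gap persists, measure exchange directly with MANT-ADP.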